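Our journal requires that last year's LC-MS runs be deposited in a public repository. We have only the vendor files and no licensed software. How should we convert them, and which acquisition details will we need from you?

Convert them to mzML with ProteoWizard's MSConvert, which is free and reads most vendor formats without a licence. I don't have your acquisition records, so those details must come from the files or whoever ran the instrument.

1. Copy the originals, keeping folders intact and companion files together, such as .wiff and .wiff.scan.
2. Install the Windows version with vendor readers, or use the Docker image on Linux.
3. Choose mzML with zlib compression. For centroided data, put vendor peak picking first in the filter list.
4. Convert one run and check its chromatogram and spectra in the bundled SeeMS viewer before processing the rest.
5. Deposit both the originals and mzML files in MetaboLights or Metabolomics Workbench for small molecules, or PRIDE for proteomics.

The converted files usually retain the instrument model, polarity, scan range and collision energies. Ask the operator for the LC model, column, temperature, mobile phases, gradient, flow rate, injection volume, source settings, resolution, acquisition mode and software version. An exported method report and injection sequence cover most of this. You will also need your sample preparation protocol and a sheet matching files to samples, blanks and QCs.

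If conversion fails, ask the facility to export them, or check whether the repository accepts vendor files alone. Start the submission now, since curation can take weeks.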